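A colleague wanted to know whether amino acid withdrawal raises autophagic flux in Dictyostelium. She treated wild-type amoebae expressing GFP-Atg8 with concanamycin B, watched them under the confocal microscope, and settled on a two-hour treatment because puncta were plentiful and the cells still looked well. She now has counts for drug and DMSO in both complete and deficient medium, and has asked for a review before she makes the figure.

The two-hour exposure needs testing in cells that cannot make autophagosomes. Concanamycin disturbs more than lysosomal degradation, and GFP-Atg8 can mark aggregates or other membranes. Any such puncta added by the drug would be scored as flux, even in healthy-looking cells. I recommend the following pilot.

1. Express the same reporter in a matched atg1 knockout. A mutant with substantial residual autophagy will not serve.
2. Give both strains drug or DMSO in both media, sampling at 30, 60, 90 and 120 minutes. Aim for about 200 cells per group and time across three independent experiments. Track viability, because the knockout starves poorly.
3. Load parallel cells overnight with FITC-dextran and TRITC-dextran. Compartments turn yellow in the merged image as they are neutralized.
4. For each strain, medium and time, calculate Δ as mean puncta per cell with drug minus the mean with DMSO. Judge the knockout by this change, since it may contain aggregates already.
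5. Take as the minimum the time when lysosomes are impaired and wild-type Δ is reproducibly positive. Take as the maximum the time when knockout Δ leaves zero, or earlier if counts saturate or cells deteriorate.
6. Choose one time between these limits for both media, even if inhibition is still incomplete. At that exact time, confirm that the confidence interval for knockout Δ excludes an effect big enough to alter the conclusion.

The maximum matters most, because her present data cannot locate it. If two hours lies beyond it, she must repeat the comparison with a shorter exposure. If no time qualifies, she needs another dose or inhibitor.

The figure should show log2(drug mean/DMSO mean) per experiment as relative flux, alongside Δ and both means. She should confirm the result with an EDTA-free protease inhibitor cocktail timed in the same way. Neither pilot can show whether the drug itself induces real autophagy.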